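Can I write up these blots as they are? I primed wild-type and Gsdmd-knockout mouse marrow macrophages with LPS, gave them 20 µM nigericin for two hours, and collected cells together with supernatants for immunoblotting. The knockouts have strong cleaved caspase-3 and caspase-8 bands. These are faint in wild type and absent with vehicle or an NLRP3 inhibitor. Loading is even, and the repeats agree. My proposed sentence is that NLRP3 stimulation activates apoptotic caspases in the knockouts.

A hasty verdict of "wrong trigger, repeat everything" would throw away a sound result. The concern about nigericin applies when people classify gasdermin D-deficient macrophages by appearance. It can leave them swollen and necrotic-looking even with apoptotic caspases running, probably because the ionophore upsets their water balance. For that purpose, 5 mM ATP is preferable, with caspase reporter onset timed against membrane leakage. Not every lab sees the same behavior, so test it yourself if you ever score morphology.

Your measurement is an immunoblot, and cell shape never enters your argument. Nigericin is suitable for that. You also probed informative targets. Pyroptotic macrophages can cleave caspase-7, whereas strong cleavage of caspases 3 and 8 is better evidence of apoptotic signaling. Collecting the supernatant covers protein released from lysed wild-type cells, and the inhibitor ties the response to NLRP3.

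Go ahead with your sentence. Show both genotypes at the same exposure, include the vehicle, inhibitor and loading controls, and give the dose, harvest time and number of repeats in the legend.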